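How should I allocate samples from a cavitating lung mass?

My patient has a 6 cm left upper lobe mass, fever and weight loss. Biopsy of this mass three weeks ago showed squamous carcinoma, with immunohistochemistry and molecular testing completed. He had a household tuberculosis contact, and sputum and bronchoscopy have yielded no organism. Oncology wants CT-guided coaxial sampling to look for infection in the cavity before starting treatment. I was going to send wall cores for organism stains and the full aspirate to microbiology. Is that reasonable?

Best answer: Send the full aspirate to microbiology, sterile and free of formalin, just as you planned.

Holding some back for a cell block is worthwhile when malignancy is still in question, because aspirated cells can reveal a cancer that the cores bypassed. It also helps when tissue for tumor markers is scarce. This mass already has a diagnosis and a finished workup, so neither reason applies. Fixing fluid would only leave less for the tests you need.

Obtain two or three wall cores in 10% formalin and ask for acid-fast and fungal stains, which sometimes show infections that cultures miss. An additional fresh core for culture is also reasonable. Once the gun is out, draw the fluid straight through the introducer with a 10 mL syringe.

Given his exposure, order tuberculosis PCR alongside mycobacterial and fungal culture, as either can be positive when the other is negative. Include aerobic and anaerobic cultures for the cavity, and ask whether your laboratory accepts directly inoculated bottles. These tests can still miss a substantial share of infections, so interpret negative results alongside his clinical course.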